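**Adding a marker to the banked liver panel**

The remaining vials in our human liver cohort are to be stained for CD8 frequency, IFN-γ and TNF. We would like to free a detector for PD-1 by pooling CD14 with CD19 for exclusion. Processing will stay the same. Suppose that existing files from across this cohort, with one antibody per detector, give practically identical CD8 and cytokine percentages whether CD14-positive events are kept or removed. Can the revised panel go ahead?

Yes. A CD14 dump causes trouble when an appreciable share of liver CD8 T cells carries CD14, because it then lowers their count and selectively discards strong cytokine producers. That share varies among donors and between labs, which is why CD14 normally gets a separate channel until it has been checked locally. Here the existing files supply that check, and the cost is negligible.

1. File the comparison with the panel record, since it is the justification for this layout.
2. Prepare the remaining vials by the same protocol, because the comparison applies to this cohort handled in this way.
3. Pool CD14 with CD19 and put PD-1 on the freed detector. Keeping CD14 separate would barely alter the CD8 or cytokine results.
4. Retain Fc blocking and the viability, scatter and singlet gates, as nonspecific binding, dead cells and doublets still need controlling.
5. Separate CD14 again for a new cohort or processing method, where the fraction may differ.

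For the present vials, proceed with the CD14 dump.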